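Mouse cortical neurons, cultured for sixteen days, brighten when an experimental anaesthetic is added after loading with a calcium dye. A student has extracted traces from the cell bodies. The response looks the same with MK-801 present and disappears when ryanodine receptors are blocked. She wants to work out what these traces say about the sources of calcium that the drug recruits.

Each trace arises from free calcium inside the selected pixels. Somata contain abundant ryanodine-sensitive stores, whereas NMDA receptors cluster on dendrites. Write the somatic signal schematically as S = R + aI, where R is local release, I is NMDA receptor influx across the neuron, and a describes how strongly that influx registers in the soma.

MK-801 leaves R, and store blockade leaves aI. If a is small, the first changes almost nothing and the second removes almost everything, even when I is large. Both inhibitors therefore share one blind spot.

Finding I requires other measurements. Read neurites and total cellular area alongside somata, and use several drug concentrations, since aI may become visible only at the upper end. Because the dendritic explanation remains an inference, also measure entry directly. Apply ⁴⁵Ca with the drug for ten minutes, wash in ice-cold calcium-free buffer containing 2 mM EGTA, lyse, and count. Then calculate:

Fractional block = 1 − (drug with MK-801 − MK-801 alone)/(drug − vehicle).

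Clear block of evoked uptake implicates NMDA receptors, although their activation could be indirect.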